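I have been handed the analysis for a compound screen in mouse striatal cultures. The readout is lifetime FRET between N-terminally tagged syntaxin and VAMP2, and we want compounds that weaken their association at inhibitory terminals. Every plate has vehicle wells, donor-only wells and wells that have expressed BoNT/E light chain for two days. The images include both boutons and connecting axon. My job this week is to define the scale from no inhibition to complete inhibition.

Bouton FRET from these tags contains two pools, and cleaving SNAP-25 clears only one. Post-fusion cis complexes, about equally abundant in shafts, disappear when fusion stays blocked. The bouton-specific association survives, since two SNAREs can be close without forming a fusion-competent complex. Binary complexes promoted by the active zone are the likely explanation, though I cannot exclude tethering.

If I called the light-chain wells complete inhibition, my zero would contain perhaps 15% binding. A compound that merely stopped exocytosis for long enough could look like a perfect disruptor.

I will therefore take background from the donor-only wells. I will extract A1, the normalised fast amplitude, from two-exponential fits corrected for incomplete decay, and match acceptor levels near endogenous. In vehicle wells I will calculate bouton A1 minus A1 in adjacent shaft without docked vesicles. The light-chain boutons should land there or several points higher, with shafts near background and intact SNAP-25 lost on staining. I need to verify that level in striatal cells, since my expectation comes from cortical ones.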